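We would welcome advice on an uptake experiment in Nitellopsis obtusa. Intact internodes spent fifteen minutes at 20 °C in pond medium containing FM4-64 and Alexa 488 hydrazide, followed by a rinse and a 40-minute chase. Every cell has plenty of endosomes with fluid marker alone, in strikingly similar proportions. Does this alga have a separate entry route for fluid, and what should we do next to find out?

What catches my eye is that your cells were already endocytosing while the dyes were still crossing an intact wall. Walls can retain molecules differently by charge and size, so some vesicles may have formed when only Alexa was abundant at the membrane. Similar walls would give similar proportions in every cell.

Let both dyes arrive before uptake begins. Chill the internodes for ten minutes, then give them 2 mM Alexa and 10 µM FM4-64 in one solution for 45 minutes on ice. Neither dye should wait until warming. Wash for ten minutes in ice-cold medium, confirm that the cytoplasm has no puncta yet, and apply your usual chase. Calculate double-labelled puncta over all Alexa-positive puncta per cell, alongside your original treatment.

If most of the mismatch goes, it probably reflected staining or detection. If it stays, prolong the cold step until overlap levels off, and test whether you are missing faint FM4-64 before proposing another route. These conditions rest on limited work in Chara, and the wall's role is unproven, so establish your own loading time and confirm that streaming recovers.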